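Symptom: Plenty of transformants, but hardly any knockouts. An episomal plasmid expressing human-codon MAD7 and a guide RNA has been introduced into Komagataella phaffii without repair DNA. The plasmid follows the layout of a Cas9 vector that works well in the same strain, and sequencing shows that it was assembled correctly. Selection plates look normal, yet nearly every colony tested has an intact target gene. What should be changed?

Mutant frequency with MAD7 depends jointly on the nuclear localization signal (NLS) and the exact coding sequence. The SV40 NLS that suits Cas9 usually leaves MAD7 almost inactive in this yeast. Replace it with the NLS of K. phaffii Set7, fused in frame at the C terminus. Copy a human-optimized sequence already validated with that signal, and forbid vendor reoptimization, because synonymous versions can differ severalfold in editing. If none is available, compare several versions with Set7. The evidence is narrow, so check your pairing by disrupting GUT1 and scoring poor growth on glycerol.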